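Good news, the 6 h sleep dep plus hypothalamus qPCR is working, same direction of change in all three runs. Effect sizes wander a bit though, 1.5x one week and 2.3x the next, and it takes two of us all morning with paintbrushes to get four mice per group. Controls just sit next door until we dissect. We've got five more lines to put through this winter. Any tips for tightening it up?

Your assay sounds healthy. The gap between 1.5x and 2.3x is only about 0.6 of a PCR cycle, which is ordinary scatter with four mice per group. I'd keep the method and tighten these things, in this order:

1. Fix the timing. Start at lights-on, alternate deprived and control mice at dissection, and finish within about 30 minutes. Keep deprived mice awake until their turn, since immediate early transcripts fall quickly with sleep.

2. Protect the controls' sleep. Match their lighting and temperature, avoid cage changes for three days beforehand, and fetch them just before killing, ideally within two minutes. Opening a cage wakes everyone in it, so house them in pairs if you can.

3. Check energy balance, since hypothalamic genes can respond to hunger. Deprived mice may lose weight despite free chow, or eat extra. This varies between labs, so measure intake in both groups and compare final weights with the same hour on two baseline days. If intake rises, match it or remove food from both groups. If weight falls, pair-feeding isn't enough: add an undisturbed group fasted to a similar loss, and check that they sleep. Changes that fasting reproduces may be metabolic.

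4. Standardize the dissection. Use one dissector, a chilled brain matrix and fixed landmarks, then freeze immediately. Weighing the pieces helps catch drift in how much neighboring tissue you include.

5. Save the paintbrushes for last. Fresh nesting material, novel objects and cage taps on a set schedule do most of the work for the first few hours. One person can usually watch four to six mice, with help for the last two hours. Log interventions, since lines may differ in sleepiness.

6. Batch the molecular work. Extract and reverse transcribe in balanced batches, use two reference genes you've confirmed are stable, and put a pooled cDNA on every plate.

For the five lines, aim for about eight mice per group over at least two mornings, with deprived and control wild-type littermates in each run. Analyze delta Ct with run as a block, and test the genotype by deprivation interaction.

If labor is still limiting, a sweeping bar chamber is worth borrowing, but compare it against handling first and use one method all winter. Before starting, rerun your existing RNA from all three runs together. If the spread shrinks, it came from the reverse transcription or qPCR, and if it stays, look to the mice, dissection or extraction.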